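Seeing identical structures of an ion channel with and without its activator, malate, a hurried reader would decide that malate changes nothing. But both samples contain the stabiliser cholesteryl hemisuccinate, which accumulates in the detergent around the protein and probably occupies malate's sites. Preparing the channel without it can reveal unplugged pores.

The wider point is that a preservative is also a chemical. Where it crowds around a scarce protein, even weak interactions can hide the behaviour under study.

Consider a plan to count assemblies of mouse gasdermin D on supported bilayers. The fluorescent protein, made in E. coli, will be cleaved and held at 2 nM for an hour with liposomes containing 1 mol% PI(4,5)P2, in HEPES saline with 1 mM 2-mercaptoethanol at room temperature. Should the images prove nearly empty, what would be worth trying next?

Here too, a protective additive surrounds the protein throughout. Mercaptoethanol corresponds to the stabiliser, and the empty field to the unresponsive channel, so a sound preparation could be discarded as dead. The chemistry probably differs: reductants may remove a fatty anchor or disturb thiol contacts needed for assembly, though neither is proven.

At nanomolar gasdermin D, 1 mM mercaptoethanol, DTT or TCEP can suppress stable membrane association, so swapping one for another is a poor bet. Adding protein changes oligomer size. Instead, stay at 2 nM and omit the reductant, accounting for what the protein and caspase stocks bring in. Because laboratories report mixed results, keep a 1 mM sample for comparison, and examine spot density before brightness. Finally, E. coli can deliver this protein already S-acylated. Test yours by blocking free thiols with N-ethylmaleimide, cleaving thioesters with hydroxylamine and capturing the exposed thiols, with no-hydroxylamine and C192A controls.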